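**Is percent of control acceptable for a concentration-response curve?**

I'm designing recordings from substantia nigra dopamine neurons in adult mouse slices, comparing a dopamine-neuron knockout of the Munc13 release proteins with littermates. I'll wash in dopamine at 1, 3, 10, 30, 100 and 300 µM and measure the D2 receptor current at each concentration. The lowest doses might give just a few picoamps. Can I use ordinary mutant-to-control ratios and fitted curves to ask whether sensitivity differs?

**Best answer:** Dividing the mutant mean by the control mean is the standard approach, and its weakness appears when the currents are electrically evoked. In nigral slices from this knockout, the α2 adrenergic agonist UK14,304 reversibly takes away about half of the evoked D2 current, but only about a sixth in controls. The ratio conceals this, so anyone measuring leftover release should apply that agonist, reverse it with idazoxan, and report amplitudes with and without the agonist.

You are washing dopamine in. Your currents don't depend on stimulated release from any cell, so that weakness doesn't touch them, even at the bottom of the curve. Use the normal procedure.

1. Hold each dopamine neuron at the same voltage, such as −55 mV, with matching solutions, temperature and flow in both genotypes.
2. Make dopamine fresh and protect it from light, since it oxidizes.
3. Record a stable holding current, apply a concentration until the response peaks, and subtract the baseline.
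4. Wash back to baseline before the next application. Use the same timing in both groups, because D2 responses desensitize.
5. Average cells within each mouse at each concentration, so that a productive recording day doesn't dominate.
6. Calculate 100 × mean mutant amplitude / mean control amplitude. Show the amplitudes too, since ratios of tiny currents are noisy.
7. Fit each genotype with I = Imax × C^n / (EC50^n + C^n). Here C is concentration, Imax is the maximal current, EC50 is the half-maximal concentration and n is the slope factor.
8. Resample mice within each genotype and repeat the calculations to obtain confidence intervals.

A shifted EC50 indicates altered sensitivity to bath dopamine in the slice, and a changed Imax indicates an altered maximal response. Go ahead with your ratios and curves.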